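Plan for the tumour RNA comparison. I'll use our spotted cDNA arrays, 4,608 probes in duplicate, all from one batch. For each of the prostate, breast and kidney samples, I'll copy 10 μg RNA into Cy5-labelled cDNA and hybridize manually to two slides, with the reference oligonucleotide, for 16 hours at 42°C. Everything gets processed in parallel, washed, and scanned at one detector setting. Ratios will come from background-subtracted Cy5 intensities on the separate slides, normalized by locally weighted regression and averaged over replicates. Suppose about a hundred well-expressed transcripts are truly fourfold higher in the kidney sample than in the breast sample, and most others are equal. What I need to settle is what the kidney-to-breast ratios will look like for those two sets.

Your transcripts first become labelled cDNA, and some are copied or recovered less efficiently than others. Those losses depend mostly on sequence, so they largely cancel when you compare the same gene between samples. Overall labelling differences are removed by normalization.

During hybridization, most cDNA stays in solution and is washed away. The captured fraction depends on spotted DNA and local conditions, and your Cy5-only ratios don't use the reference to correct for that. However, with one print batch, parallel handling and two slides per sample, I'd expect residual scatter of roughly 10–30% for good spots. It would need to approach twofold to blur your two sets seriously.

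Some cDNA binds related probes, and very bright spots can saturate the scanner. Both compress ratios, but usually modestly for well-expressed transcripts scanned within range. Finally, normalization could absorb real differences if many genes changed, but yours are only about 2% of the probes.

You should see the hundred transcripts near fourfold, probably around three- to fourfold (log2 about 1.6–2), clearly separated from the unchanged majority centred on one. The faintest spots will scatter most because of background subtraction. Your plan should resolve the two sets as it stands.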